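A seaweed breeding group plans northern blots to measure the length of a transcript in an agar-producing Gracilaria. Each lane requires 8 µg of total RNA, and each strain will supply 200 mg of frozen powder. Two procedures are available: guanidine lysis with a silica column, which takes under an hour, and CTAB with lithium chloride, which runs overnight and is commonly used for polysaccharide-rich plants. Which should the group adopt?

The case for the slower procedure rests on a broad category, "polysaccharide-rich", that lumps together chemically different tissues. Thorough cleaning helps only if the relevant contaminants are present in quantity. Otherwise, prolonged handling probably just allows breakdown and leaves product behind at each transfer.

The seaweeds that chiefly benefit from CTAB are the phenolic-rich browns. From this Gracilaria, it would probably fill less than a third of a lane, and any extra degradation would smear the band whose length is wanted. A faint blot could then be mistaken for a scarce transcript.

The group should adopt the column. In agar-producing reds it yields roughly 10 µg from such a portion, four or more times the CTAB recovery, and integrity is generally better. The powder should go, still frozen, into 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and be vortexed for one minute and cleared before ethanol is added for binding. As the margin is small and the evidence covers few species, three trial extractions should precede the blots.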